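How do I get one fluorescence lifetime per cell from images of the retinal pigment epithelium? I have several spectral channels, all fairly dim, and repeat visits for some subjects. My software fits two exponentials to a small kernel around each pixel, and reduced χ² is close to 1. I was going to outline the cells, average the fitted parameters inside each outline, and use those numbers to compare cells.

Averaging fitted parameters keeps any bias in the low-count fits. Combine the photons first, and expect the mean lifetimes to come out longer than your current ones.

1. Segment the channel with the clearest mosaic. Smooth only the image used for segmentation.
2. Align the other channels using vessels and fluorescence patterns, and reuse the mask.
3. Drop incomplete cells and one-pixel borders, then sum each cell's raw histograms into h(t).
4. Require at least 300 photons and fit two exponentials by maximum likelihood. Calculate τm = a₁τ₁ + a₂τ₂, where a₁ + a₂ = 1.
5. Calculate the phasor coordinates g = Σh(t)cos(ωt)/Σh(t) and s = Σh(t)sin(ωt)/Σh(t), where ω is 2π times your laser's repetition rate.
6. Compare cells using g and s. They repeat very well, whereas τm repeats moderately and individual components repeat poorly. Save the components for image averages.
7. Run your kernel analysis on the same files and report the paired differences in τm.

That last step matters because the methods can correlate well, both have χ² near 1, and still disagree systematically. Never use one for controls and the other for patients.

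The offset may arise because kernels contain too few late photons to define the slow tail. This is untested in the retina, the evidence is thin, and other labs report mixed results. Check by randomly thinning your cell histograms to kernel counts, which should lower τm if the explanation holds. Also try a Bayesian fit, since the estimator can change the gap. A flat plot of lifetime against counts within an image does not rule out an offset.

Finally, assess repeatability across visits and between forward and backward scans. Shifting the mask one pixel should preserve cell values, while rotating it 90° should destroy agreement.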